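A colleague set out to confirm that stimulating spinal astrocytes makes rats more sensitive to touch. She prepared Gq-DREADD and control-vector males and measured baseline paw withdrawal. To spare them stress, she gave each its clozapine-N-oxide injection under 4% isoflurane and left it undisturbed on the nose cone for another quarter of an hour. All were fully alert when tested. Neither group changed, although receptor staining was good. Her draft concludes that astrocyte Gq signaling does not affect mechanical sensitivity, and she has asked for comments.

The conclusion does not follow, because her dosing procedure can itself abolish the hypersensitivity. Low-threshold input during the first minutes of activation appears to decide which way nociceptive synapses change. They strengthen in a rat that is moving and feeling touch, and they weaken when that input is absent. Her astrocytes may therefore have responded perfectly well. Alertness at testing does not replace the missed input, and anesthetizing the controls equally only makes both groups flat.

I would ask her to repeat the experiment with both vectors under both awake and anesthetized dosing. The awake rats should be habituated, injected intraperitoneally and released at once, with activity recorded for at least 15 minutes. She should test at about 1.5, 4.5, 24 and 48 hours, calculate mean DREADD change minus mean control change within each condition, and compare those differences.

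A fall confined to awake dosing would explain her null, though it would not separate lost sensation from anesthetic action. Shorter or lighter anesthesia is untested, so she should not rely on it as a fix.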